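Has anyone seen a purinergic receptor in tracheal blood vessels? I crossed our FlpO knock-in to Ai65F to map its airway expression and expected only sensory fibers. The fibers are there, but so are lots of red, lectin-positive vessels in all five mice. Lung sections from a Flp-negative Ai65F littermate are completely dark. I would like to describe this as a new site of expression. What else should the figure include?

It needs trachea from that littermate and others like it. Ai65F can label tracheal, bladder and gut vessels without any Flp while leaving lung vessels dark, so your current control does not answer the question. Seeing it five times does not help either, because the background is reproducible.

Match reporter copies, staining and exposure, then assess fibers and vessels separately. If only the fibers disappear without Flp, keep them and write, "Vascular labeling also occurred without the driver and was excluded." Claiming vascular expression would then require something like in situ hybridization. Consider current or embryonic expression from the reporter signal only if control vessels are clean. They could be, as this pattern is known from just one laboratory's qualitative observations.

Be careful with dark cells too. For each tissue, test labeled and unlabeled cells for transcript, and divide double positives by all transcript-positive cells. Your cross could detect most expressing neurons in one ganglion and only a minority in the next.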